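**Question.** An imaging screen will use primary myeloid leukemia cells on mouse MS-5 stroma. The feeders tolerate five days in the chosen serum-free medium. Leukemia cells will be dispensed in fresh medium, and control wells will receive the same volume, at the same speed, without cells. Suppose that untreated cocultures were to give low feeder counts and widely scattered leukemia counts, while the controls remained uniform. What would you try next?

**Model answer.** The natural worry is damage from the dispenser's jet, but the controls receive the same jet and would have suffered too.

What distinguishes the cocultures is that an attached population must accommodate another, delivered in unused medium. A layer can be sound alone and still lose its hold in that combination. Once cells pile together, automated counts stop reflecting how many are present.

This occurs, by an unknown mechanism, when primary leukemia cells are added to immortalized mesenchymal stroma. MS-5 may behave likewise, so I would examine the raw images for holes and mixed clumps. If they are there, the low counts could be misread as leukemia killing the feeders, and fitted potencies would be unreliable.

I would then try feeder-conditioned medium. In the established system it reduces detachment without evidently altering drug responses, although the evidence comes from one stromal line. Rinse separate MS-5 dishes at about 70% confluence and incubate them in screening medium for three days. Centrifuge the medium and use it promptly, undiluted, to suspend the leukemia cells. Add this to feeders seeded in screening medium the previous day, retaining their medium, so that the addition is one third of the total. Split several samples between fresh and conditioned medium. If the remedy transfers, fewer conditioned layers should lift, and drug responses should match wherever both stay intact.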